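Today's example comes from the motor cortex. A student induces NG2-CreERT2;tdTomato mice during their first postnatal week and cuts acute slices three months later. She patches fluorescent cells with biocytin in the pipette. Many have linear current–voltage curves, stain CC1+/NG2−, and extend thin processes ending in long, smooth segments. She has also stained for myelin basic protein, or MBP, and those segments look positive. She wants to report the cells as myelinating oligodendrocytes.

Her reading is reasonable. Before accepting it, we ask whether her way of finding cells could have hidden the mature ones. That happens with native GCaMP3 fluorescence in NG2-CreERT2 mice, where the signal weakens during maturation and the visible linear cells are mostly premyelinating. But her reporter is tdTomato, which ordinarily stays bright in myelinating cells. She has no reason to expect that skew, and she can stage her cells in the usual way.

First, she matches each filled cell to its recording. Cells with NG2, no CC1, rectifying curves and sodium currents go into the precursor group. Cells with CC1, no NG2 and linear curves are oligodendrocytes, and their anatomy will tell her how far they have developed.

Second, she checks the staining at the depth of each cell. Neighboring myelin should be clearly MBP-positive there. If the middle of a slice is blank, she cannot interpret a negative cell at that level. Using 1% Triton and four nights in primary antibody helps with penetration.

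Third, she collects confocal sections about 0.3 µm apart and follows the processes outward from the soma. She works plane by plane because a projection can lay another cell's myelin over a filled branch.

Fourth, she assigns the stage. Wherever a filled process continues into an MBP-positive sheath, the cell is myelinating. The long, smooth segments she has seen are just what we expect of such cells. Any oligodendrocyte with only ramified, MBP-negative branches is listed separately as premyelinating.

Finally, she writes down the reporter, the ages at induction and recording, and her selection criteria. With continuity confirmed, she reports the sheath-bearing cells as myelinating oligodendrocytes, just as she intended.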